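An analyst hunting for the metabolite behind a drug's effect naturally assumes that it will build up in treated cells. Yet the active molecule can become scarcer there, possibly because the cells export it. What you find in any compartment depends on what leaves as well as what is made.

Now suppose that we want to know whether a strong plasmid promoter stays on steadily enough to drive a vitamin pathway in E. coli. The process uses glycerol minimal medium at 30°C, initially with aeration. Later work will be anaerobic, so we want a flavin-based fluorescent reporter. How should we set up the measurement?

We too would be inferring manufacture from contents, and anything that drains the contents will look like reduced manufacture. Our metabolite is the reporter, though our drain is breakdown rather than export. Strongly expressed in minimal medium, especially with glycerol, EcFbFP and PpFbFP can lose fluorescence per OD under a steady promoter. They are partly degraded, and may also run short of flavin. We could reject a perfectly good promoter.

So start with iLOV, which is known to stay nearly flat. Build a YFP or GFP version with the same promoter, vector and host, and compare them in glycerol, with air, because the benchmark needs oxygen. Blame the promoter for a trend only when the two agree, and check iLOV against mRNA once you go anaerobic.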